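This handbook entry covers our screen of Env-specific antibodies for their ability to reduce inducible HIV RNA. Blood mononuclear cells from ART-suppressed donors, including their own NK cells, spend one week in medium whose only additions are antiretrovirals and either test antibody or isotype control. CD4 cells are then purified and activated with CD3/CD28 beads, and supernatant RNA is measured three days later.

The standard test-versus-isotype comparison can miss killing when PKC agonist pretreatment has itself lowered the later response. These cultures receive no stimulating pretreatment, so use that comparison without extra agonist controls.

1. Activate equal viable CD4 numbers in replicate, so that cell input cannot explain differences.
2. Confirm that isotype RNA comfortably exceeds the quantification limit, so that a decrease is measurable.
3. Calculate 100 × (1 − test/isotype) from each donor's medians and apply a rank test, because well values are often skewed.
4. Report changes as inducible RNA, because this assay does not demonstrate cell death.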